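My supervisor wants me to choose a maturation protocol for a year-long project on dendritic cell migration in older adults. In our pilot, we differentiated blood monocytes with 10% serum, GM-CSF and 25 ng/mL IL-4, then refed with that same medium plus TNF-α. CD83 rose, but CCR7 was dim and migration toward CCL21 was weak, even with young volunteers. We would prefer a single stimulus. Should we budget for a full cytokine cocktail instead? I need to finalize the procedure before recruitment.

Most people would reach for PGE₂ or a stronger cocktail at this point, but your pilot has not given TNF-α a fair test. Your maturation medium contained IL-4, which counteracts it. At your dose, IL-4 can cut surface CCR7 by half or more and migration by up to nearly half. Remove it before choosing.

1. At the end of differentiation, take both attached and floating cells from several volunteers, including older ones. Pellet them and remove all the supernatant.
2. Wash in a full tube of cytokine-free RPMI two or three times. This matters most, because carryover of only 1 ng/mL depresses CCR7, and ordinary refeeding can easily leave that much.
3. Seed one portion in new RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Leave out IL-4, and also IL-13, which likewise lowers CCR7.
4. Seed a second portion identically but restore your usual IL-4. Keep a third without TNF-α as the immature reference.
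5. After 48 hours, verify viability, CD1a and DC-SIGN. Read CCR7 and CD25 with CD83, since the rise in CD83 you saw can conceal incomplete maturation. Without IL-4, about half the cells may carry both CCR7 and CD25.
6. Allow five hours for migration through 8 µm pores toward 500–1000 ng/mL CCL21, using RPMI with 1% human albumin. Give every portion its own chemokine-free wells and deduct those counts, as IL-4 may inflate them.

If the IL-4-free cells migrate well enough above background to resolve the differences you care about, adopt TNF-α and write the washes into the procedure. If they remain inadequate, evaluate a cocktail then.

Let your own paired results decide, because responses differ among donors and the evidence is confined to one laboratory's cultures with serum. It does not tell us whether withdrawal matches adding PGE₂, helps within a PGE₂ cocktail, or improves migration in the body.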